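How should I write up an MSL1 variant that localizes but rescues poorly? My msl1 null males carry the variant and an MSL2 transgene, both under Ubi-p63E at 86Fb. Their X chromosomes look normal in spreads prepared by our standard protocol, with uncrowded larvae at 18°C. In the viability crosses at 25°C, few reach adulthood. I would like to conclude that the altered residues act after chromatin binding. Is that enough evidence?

Get localization and survival at one shared temperature before drawing that conclusion. Start with spreads at 25°C, comparing the variant with normal MSL1 at identical copy numbers of both transgenes.

The same genotype need not contain the same amount of protein in both incubators. One might expect synthesis and turnover to slow equally in the cold, or expression to fall as it does with GAL4/UAS. However, MSL1 and MSL2 made from Ubi-p63E at 86Fb can be higher at 18°C. Your imaged larvae may have enough to overcome weak binding, while the dying males do not. This rests on a single female genotype and the magnitude is unknown, so check your males as follows.

1. Set up several independent cultures at each temperature. Collect male third-instar glands to match the spreads, and males from a stage before they die to match the viability assay.
2. Blot for both proteins, with wild-type males as the reference. A double dose of Ubi-MSL1 can approach three times the usual male amount, and cooling may add to that. More MSL1 also raises MSL2, so the partner may reinforce the change.
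3. Quantify against serial twofold dilutions. Take R = (band/loading control at 18°C) / (band/loading control at 25°C) for each pair of cultures, and put a confidence interval on the mean log R. An interval entirely above zero supports higher abundance in the cold.
4. Should the mechanism matter to your paper, assay transgene RNA, try an unrelated reporter with the same promoter and landing site, and repeat the blot without transgenic MSL2. Abundance alone cannot separate transcription, translation and stability.

If binding deteriorates at 25°C for the variant alone, report a targeting defect that cool rearing concealed. If it stays normal while males still die, your proposed later role is much better supported. With R close to one, a temperature effect on dose is unlikely to account for the mismatch.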